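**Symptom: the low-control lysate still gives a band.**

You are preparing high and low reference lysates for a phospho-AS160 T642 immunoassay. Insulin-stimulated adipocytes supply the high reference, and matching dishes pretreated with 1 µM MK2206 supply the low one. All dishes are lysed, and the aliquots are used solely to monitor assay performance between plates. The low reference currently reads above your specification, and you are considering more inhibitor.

Accepting this batch because 1 µM usually stops Glut4 movement would leave your reference too high. Residual phosphorylation misleads when the goal is blocking translocation, which can stop well before the band fades. That goal calls for dosing by surface Glut4, confirming rescue with resistant Akt2-W80A and, since labs disagree, checking the mismatch yourself.

Your lysates serve only as phosphorylation standards, so the band is the right guide. Increase MK2206 stepwise, or omit insulin, until the signal meets specification, and verify that total AS160 is unchanged.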